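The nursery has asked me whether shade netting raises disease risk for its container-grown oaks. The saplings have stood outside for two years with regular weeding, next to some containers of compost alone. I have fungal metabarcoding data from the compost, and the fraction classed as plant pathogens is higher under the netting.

First I need the known hosts of whichever taxa drive the increase. I will divide each taxon's change in mean share by the guild's change, look up the largest contributors, and compare models with and without them. Weeded containers often retain moss and liverworts, so one parasite of those could raise the total without threatening oak. Absence from compost-only containers would not exclude that, because saplings change the surface conditions. If oak pathogens respond, I will investigate the risk. A moss host would remain a guess until I checked the tissues.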